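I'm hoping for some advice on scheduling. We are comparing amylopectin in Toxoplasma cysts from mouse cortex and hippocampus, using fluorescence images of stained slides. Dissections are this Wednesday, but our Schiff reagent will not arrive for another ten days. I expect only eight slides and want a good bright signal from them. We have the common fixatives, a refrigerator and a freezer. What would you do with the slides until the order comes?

Use the refrigerator. On Wednesday, give all eight slides 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline (PBS), then leave them in PBS at 4 °C until you stain them together.

You may be tempted to protect the carbohydrate by fixing and keeping them in −20 °C methanol. That sacrifices the brightness you want, even if relative differences survive. Amylopectin behaves like starch and will not dissolve in cold buffer.

Storage limits have not been established, so keep the delay equal for both regions. When you have spare material, compare short and long holds.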